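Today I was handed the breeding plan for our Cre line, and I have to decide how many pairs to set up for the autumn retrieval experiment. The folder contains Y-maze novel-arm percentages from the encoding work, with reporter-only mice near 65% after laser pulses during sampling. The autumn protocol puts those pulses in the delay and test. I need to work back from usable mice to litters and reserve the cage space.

The laser will now be flashing while preference is scored. That means I cannot carry over 65%, because even reporter-only mice may slide to chance with delay-and-test light despite performing well after sample light. I will pencil in 50–55%. At 55%, the available effect shrinks to a third, so I would need about nine times the litters. At 50%, no amount of breeding helps. The collapse is not firmly established, so I will pilot opsin-free mice on the autumn schedule and expand the colony only if their preference clearly survives.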